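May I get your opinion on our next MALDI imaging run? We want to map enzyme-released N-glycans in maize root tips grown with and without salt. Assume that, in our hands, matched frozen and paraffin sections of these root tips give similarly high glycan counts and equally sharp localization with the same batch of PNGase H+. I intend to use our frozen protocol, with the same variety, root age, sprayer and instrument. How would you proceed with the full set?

The deciding detail is that your frozen sections match paraffin ones on this very tissue, in your own lab, for both glycan number and location.

Without that, I would hesitate to put a whole plant experiment through the cryostat. Fresh-frozen soybean nodules return no identifiable N-glycans, although fixed and embedded ones return dozens. For an untested tissue, I would begin with formalin and paraffin, dry the slides straight from the acidic retrieval buffer and use PNGase H+. However, the picture changes from lab to lab, and other organs may not share the problem. That is why one checks matched sections before committing samples.

Your comparison is that check. Similar counts show that your frozen preparation releases detectable glycans, and sharp localization shows that it can tell you where they are. Embedding would add days of processing with no evident benefit.

Keep the washes, enzyme application and incubation as they are, and process salt-treated and control roots together in each batch. Go ahead with your frozen protocol for the full set.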